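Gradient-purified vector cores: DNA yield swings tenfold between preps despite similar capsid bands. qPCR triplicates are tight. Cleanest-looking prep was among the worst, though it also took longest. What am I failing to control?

My best bet is the fraction of cores still intact when the reaction starts. A capsid band measures protein whether or not it belongs to a working core, and your slow, clean prep fits decay during handling. Tight triplicates only clear the qPCR pipetting.

1. Cores may be decaying with time or warming. Fix the interval from detergent exposure to reaction, keep everything at 4 °C, and assay fractions immediately, running the blot afterward.
2. Purification may be stripping stabilizers. Include about 100 µM IP6 in the gradient and dilution buffers, especially for lentiviral cores, and keep detergent contact brief and consistent.
3. You may be pooling different material. Immature or empty particles contribute protein without making DNA, so choose fractions by density and RT activity, and normalize to vector RNA.
4. Gradient carryover or DNA recovery may vary. Match the final sucrose or iodixanol concentration and add an unrelated DNA spike before extraction.

To separate these, split one prep with and without IP6, then start reactions immediately and after a hold matching your slowest run. Loss during the hold implicates decay, particularly if IP6 rescues it. Measure early and late products too, since a falling late-to-early ratio suggests unstable cores, while both falling together suggests less active input or poor recovery.

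If gradients remain erratic, use melittin-permeabilized particles wherever purity isn't essential.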